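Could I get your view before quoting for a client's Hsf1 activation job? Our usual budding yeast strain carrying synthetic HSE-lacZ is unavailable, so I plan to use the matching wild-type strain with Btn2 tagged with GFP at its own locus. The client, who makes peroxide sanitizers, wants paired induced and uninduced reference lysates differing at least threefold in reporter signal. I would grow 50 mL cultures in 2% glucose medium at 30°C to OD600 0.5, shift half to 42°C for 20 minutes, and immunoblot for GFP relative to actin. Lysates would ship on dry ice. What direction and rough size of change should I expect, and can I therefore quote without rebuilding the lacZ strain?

The two lysates share a strain, medium and starting culture, so their differences begin at the temperature shift. BTN2 is among the most strongly heat-induced Hsf1 targets, and its protein is scarce during exponential growth at 30°C. At OD600 0.5, glucose remains plentiful, so starvation should not raise the baseline in both halves and compress the ratio.

Heating also changes translation and protein turnover. General translation slows at 42°C, but newly made heat shock transcripts are still translated, and 25 mL in a shaking water bath warms quickly enough to leave most of the 20 minutes for expression. Btn2 is short-lived, which keeps the baseline low. GFP could stabilize it somewhat, but is unlikely to erase so large an induction. Chromophore maturation is irrelevant to an immunoblot, and total actin should barely change over this interval.

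Unlike a synthetic HSE, the native promoter can receive other stress inputs. That would matter for proving exclusive dependence on Hsf1, but the specification is a signal difference between reference lysates. Likewise, the client's peroxide business introduces no oxidant into either sample.

The remaining difference is where the reporter sits at harvest. Btn2 gathers misfolded proteins into deposits that can sediment after heat shock. A gentle extraction followed by clarification therefore risks discarding the induced signal while soluble actin looks normal. Denaturing the whole extract before any clearing spin addresses this, and also limits degradation before shipment on dry ice.

Quote without rebuilding the lacZ strain. Expect Btn2-GFP relative to actin to rise roughly tenfold. The exact ratio is uncertain because the baseline will be faint, but exceeding threefold is very likely. Prepare both samples immediately as whole-cell lysates in hot SDS buffer, so that aggregated Btn2 stays in the shipped material.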